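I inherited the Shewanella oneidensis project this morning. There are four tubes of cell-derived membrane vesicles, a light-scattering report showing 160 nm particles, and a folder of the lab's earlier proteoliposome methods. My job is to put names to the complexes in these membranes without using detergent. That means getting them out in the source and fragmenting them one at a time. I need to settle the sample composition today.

A rushed preparation would copy the folder's strong supercharger and neglect spray lifetime. Those liposomes had hundreds of lipids per protein, perhaps 1,000. I probably have 30–50, in crowded vesicles liable to aggregate halfway through fragmentation. I therefore want gentle supercharging plus stabilization, and the glycerol I would ordinarily wash away offers both.

I will use 5% (v/v) in 500 mM ammonium acetate, with protein near 300 μg/mL. That concentration rests on little evidence, so I will also spray without glycerol, changing nothing else, and compare signal duration and how many complexes emerge from the source.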